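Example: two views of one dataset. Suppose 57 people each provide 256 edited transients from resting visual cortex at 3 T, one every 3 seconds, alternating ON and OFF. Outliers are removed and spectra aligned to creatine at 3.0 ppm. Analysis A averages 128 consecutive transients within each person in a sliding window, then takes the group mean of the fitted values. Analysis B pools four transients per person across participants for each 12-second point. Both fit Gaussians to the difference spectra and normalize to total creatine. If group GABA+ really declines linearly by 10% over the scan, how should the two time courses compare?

Four transients would be too noisy to fit in one person, but B fits them only after pooling. Each point contains 4 × 57 = 228 transients, compared with 128 in each individual fit in A. With aligned spectra, B therefore has roughly 1.3 times the signal-to-noise ratio per fitted spectrum, which is adequate. A's final curve will still be smoother, because it then averages 57 fits and its neighbouring windows share nearly all their data.

The scan lasts 768 seconds. B gives 64 points covering almost all of it. A's windows are 384 seconds wide, so their centres run only from 192 to 576 seconds. Averaging a straight line over a window returns its value at the centre, which preserves the slope but shortens the visible span.

Plotted against window centre, the two time courses should therefore overlap, both falling by about 0.8% per minute. B will show nearly the full 10% decline with more scatter, while A will show a smooth decline of about 5% across the middle half of the scan.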